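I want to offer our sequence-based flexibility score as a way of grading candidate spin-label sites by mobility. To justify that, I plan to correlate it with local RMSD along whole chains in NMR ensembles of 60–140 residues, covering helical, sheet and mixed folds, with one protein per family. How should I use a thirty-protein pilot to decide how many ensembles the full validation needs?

Related proteins would inflate your effective sample size, but taking one per family deals with that.

Before counting proteins, notice that each chain mixes a few kinds of position that differ on average. Whenever that is so, sorting the kinds produces a correlation, even with no ability to grade their members. Here loops generally spread more than helices and strands. A pilot sized to distinguish your correlation from zero would probably recommend too few proteins, and could endorse a score that only finds loops.

Size the validation to beat a secondary structure rule, which even established predictors can fail to do. Run PSIPRED and assign helix 1, strand 2 and coil 3. For each pilot protein, subtract this rule's Spearman correlation from yours, averaging tied ranks. Choose the smallest worthwhile gain, remembering that even structure-based simulation reaches a correlation of only about 0.7. Then use the spread of the pilot differences to simulate how many proteins a Wilcoxon signed-rank test needs to detect that gain.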